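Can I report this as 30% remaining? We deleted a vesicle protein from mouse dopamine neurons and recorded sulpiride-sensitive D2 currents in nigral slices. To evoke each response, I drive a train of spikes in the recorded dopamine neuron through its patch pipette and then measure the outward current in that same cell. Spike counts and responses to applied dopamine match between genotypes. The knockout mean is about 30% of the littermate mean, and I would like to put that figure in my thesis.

**Best answer:** Yes. That ratio becomes misleading when an extracellular electrode also excites norepinephrine axons, which activate D2 receptors and are spared by the deletion. In that case, you would suppress them with UK14,304 in both genotypes and compare what remains.

You fire only the patched dopamine neuron, so those axons are not recruited. Average within each mouse, then calculate 100 × knockout mean / littermate mean, and bootstrap mice for a confidence interval. Describe the figure as remaining D2 transmission, since current need not be proportional to release.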